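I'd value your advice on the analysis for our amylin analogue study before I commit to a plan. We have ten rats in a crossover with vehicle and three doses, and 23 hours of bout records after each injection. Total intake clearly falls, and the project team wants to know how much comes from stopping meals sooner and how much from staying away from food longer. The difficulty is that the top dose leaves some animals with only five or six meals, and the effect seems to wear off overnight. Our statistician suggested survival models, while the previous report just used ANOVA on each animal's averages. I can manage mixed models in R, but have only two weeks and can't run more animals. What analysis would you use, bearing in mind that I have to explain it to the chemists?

I'd use mixed models on meal size and the following interval, with a survival model as a check. ANOVA on 23 hour averages dilutes an effect that wears off, and treats a mean of five meals as being as precise as one of fifteen.

Fix one meal definition for all doses, such as at least 0.2 g with a 10 minute gap. Choose early and late windows from the drug's exposure, keeping light and dark separate, and assign meals and intervals by start time.

- For stopping sooner, fit log(size) ~ dose * window + period + (1|rat) + (1|rat:session) in lme4. Use emmeans to report percentage changes from vehicle with confidence intervals. This copes with unequal meal counts, although the top dose will be less precise.
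- For staying away longer, fit the same model to log interval to see whether pauses lengthen. Then, within each light phase, fit interval ~ fullness * dose + period with the same random effects, and compare pauses at matched end-of-meal gut fullness. Meal size and minutes per gram both miss food left from earlier meals.
- Analyse latency to the first meal separately, since a strong early effect may appear there.

To estimate fullness x, start at zero after a fast or long pause, add each meal's grams, and let √x fall by k × gap/2 between meals, stopping at zero. Use the k that best predicts held-out vehicle intervals for all doses, then repeat at 0.5 and 1.5 times that. Expect a weaker relationship in darkness. Amylin analogues slow gastric emptying, which these records can't distinguish from greater sensitivity to fullness.

Your statistician's approach matters because the last interval is cut off when recording ends, and dropping it loses long pauses. Check with coxme, treating those intervals as censored, and make that the main interval analysis if the conclusions differ or rats often skip a whole window.

For the chemists, use the fact that intake equals meal number times mean meal size. The log changes from vehicle add exactly, so you can draw one stacked bar per dose, bootstrapping whole rats for uncertainty. For example, meals at 70% of normal size and 80% of normal number give 56% of normal intake, with about 60% of the effect due to size. Show cumulative intake curves alongside to convey the wearing off.

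I'd do the plots and decomposition in week one, then the fullness model, survival check, carryover check and 5 and 20 minute meal definitions in week two.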